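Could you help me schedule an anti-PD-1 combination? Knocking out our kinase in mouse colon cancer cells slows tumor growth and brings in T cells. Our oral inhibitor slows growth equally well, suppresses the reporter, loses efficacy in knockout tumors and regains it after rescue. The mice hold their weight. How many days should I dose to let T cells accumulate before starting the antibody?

First establish that they accumulate, because oral dosing also exposes immune cells. Despite passing controls like yours, acriflavine can lower tumor leukocytes and act without adaptive immunity, whereas Ago2 deletion raises them and depends on it. Reports are mixed, so check your compound.

1. Measure CD45+ cells and T cells per milligram around day five.
2. Run inhibitor versus vehicle and knockout versus wild type in intact and Rag2-deficient mice.
3. Schedule the antibody only if the inhibitor matches the knockout in both infiltration direction and immune dependence. Otherwise, evaluate another compound first.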